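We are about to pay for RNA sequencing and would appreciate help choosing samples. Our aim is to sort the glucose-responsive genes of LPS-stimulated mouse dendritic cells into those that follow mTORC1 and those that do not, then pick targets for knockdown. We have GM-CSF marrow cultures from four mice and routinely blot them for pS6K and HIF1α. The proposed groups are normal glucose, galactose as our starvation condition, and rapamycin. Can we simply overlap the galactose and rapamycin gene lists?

That overlap would misclassify genes, because your starvation group is unlikely to have mTORC1 switched off. Galactose-fed dendritic cells lose their nitric oxide brake on respiration and generate enough ATP to avoid activating AMPK. You would miss genes that respond to mTORC1 inhibition during real shortage. HIF1α targets would still appear on both lists, making the overlap look convincing, since HIF1α needs both mTORC1 and a separate glucose input.

Your essential extra group is low glucose with no sugar in its place.

1. Pilot the dose first. Stimulate in normal medium for 8 hours, while glycolysis is needed, then wash into 10, 3, 2, 1 or 0 mM glucose with dialysed serum.
2. Include 10 mM galactose, 20 nM rapamycin in full glucose, and both sugars combined. The combination should match full glucose if galactose has no direct effect.
3. Collect after about 20 more hours and blot pACC, pS6K, pS6 and HIF1α. Select a glucose level at which cells survive, pACC increases and pS6K approaches the rapamycin signal.
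4. Validate the galactose group. Basal acidification minus the rate after 2-deoxyglucose should decrease, while basal oxygen consumption minus the rate after oligomycin should increase. Its pACC and pS6K should barely move.
5. Sequence full glucose, your chosen low glucose, galactose and rapamycin from each mouse. Save matching protein, because the expected pattern comes from qualitative blots in one system at about this time point and needs confirming in your samples.
6. Treat genes that shift together in low glucose and rapamycin as candidates for glucose control through mTORC1. If they also shift in galactose, they may have an additional glucose requirement. Genes shifting in both sugar treatments but not rapamycin are candidates for mTORC1-independent control.
7. Use Phd3 as your marker of HIF1α activity. Hif1a read counts will not reflect protein abundance.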